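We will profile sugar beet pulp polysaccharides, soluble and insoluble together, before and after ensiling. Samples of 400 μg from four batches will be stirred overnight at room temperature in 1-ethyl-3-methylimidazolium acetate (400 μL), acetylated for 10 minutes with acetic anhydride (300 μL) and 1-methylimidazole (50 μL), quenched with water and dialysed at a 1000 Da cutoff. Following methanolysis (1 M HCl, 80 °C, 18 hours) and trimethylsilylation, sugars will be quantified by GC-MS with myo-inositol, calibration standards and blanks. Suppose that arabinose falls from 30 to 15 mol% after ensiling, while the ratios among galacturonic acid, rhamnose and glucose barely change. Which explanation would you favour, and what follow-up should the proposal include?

Your GC-MS signal represents sugars that survive dialysis and are released by methanolysis. Free arabinose and short fragments are largely lost, so it reports arabinose remaining in larger material. If the other sugars are conserved, going from 30:70 to 15:85 means roughly 60% of that arabinose has gone.

Could the percentage fall without any loss? Ensiling might make cellulose more accessible or add bacterial glucan, but halving arabinose by dilution would require total recovered sugar to double. Glucose would then rise sharply against galacturonic acid and rhamnose, which it does not. Selective loss during preparation is also unlikely. Arabinan is comparatively easy to dissolve and methanolyse, both sample sets receive the same treatment, and you keep soluble and insoluble polymers together.

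I would favour selective trimming of pectic arabinan side chains during ensiling, with the pectin backbone and measurable glucan largely retained. Microbial arabinanases and arabinofuranosidases are the likeliest agents, perhaps helped by slow acid hydrolysis of the labile arabinofuranosyl bonds. These data do not say whether the released sugar was fermented.

For follow-up, propose methylation linkage analysis before and after ensiling, looking for losses of terminal, 5-linked and branched arabinose relative to backbone residues. That will help distinguish debranching from removal of whole chains. Also measure free arabinose and arabino-oligosaccharides in undialysed extracts and any effluent, together with fermentation acids. Express amounts per unit of starting dry matter, so that you can confirm the absolute loss and distinguish release from consumption.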